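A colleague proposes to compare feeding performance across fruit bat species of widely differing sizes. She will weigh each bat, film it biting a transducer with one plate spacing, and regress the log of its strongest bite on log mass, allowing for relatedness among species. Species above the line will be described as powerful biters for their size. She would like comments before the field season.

The main addition I recommend is an analysis of gape. A single spacing is likely to open short jaws further than long ones, so even a bat's strongest recorded bite may fall well short of its capacity. Angle correction alters force-mass scaling in a species of leaf-cutter ant; whether it does in these bats needs checking.

She should keep every bite, measure its angle, and remove the effects of transducer alignment, leverage and position along the tooth row. She can then estimate peak force by dividing by the modelled fraction available at that angle, using muscle values suited to bats.

Picking just one curve could introduce its own tilt. I would repeat the regression with the optimum angle held equal across sizes, freed by size class, and held equal while stress or curve shape varies with size, scoring each on bites excluded from fitting.

One exponent, from the simplest top-performing model, is enough if all three agree or one plainly outperforms the rest with peaks inside the recorded gapes. Otherwise she should state the spread, and reserve "powerful" for species that stay above the line under every model.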